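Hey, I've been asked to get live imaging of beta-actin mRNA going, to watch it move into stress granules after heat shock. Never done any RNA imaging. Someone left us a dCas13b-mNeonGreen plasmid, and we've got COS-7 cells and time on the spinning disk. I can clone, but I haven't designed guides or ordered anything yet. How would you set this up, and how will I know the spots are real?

I'd coexpress your dCas13b with a few ACTB guides and a red stress granule marker, then validate by single-molecule FISH. Aim to see enrichment in granules, since single mRNAs generally need many more fluorophores. Only a minority of ACTB mRNA enters granules, so expect a modest signal.

Sequence the plasmid first to confirm the orthologue, inactivating mutations and localisation tags. PspCas13b is well established for imaging, and a nuclear localisation signal helps keep unbound protein out of the cytoplasm. Clone four to six U6 guides with 22 to 27 nt spacers antisense to the 3′ UTR, avoiding the zipcode, with the matching direct repeat on the 3′ side. COS-7 cells are from African green monkey, so design guides and FISH probes against that sequence. Include a non-targeting guide.

U6 guides stay mostly nuclear, so if your protein is cytoplasmic, much of it may go unloaded. In that case, also clone the guides into a U1 cassette, which gets them capped and exported. Use the human U1 promoter, a starting A, the guide in place of the whole snRNA, then the native downstream region and 3′ box. The benefit for imaging is uncertain, so compare both promoters with identical spacers.

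For a 35 mm glass-bottom dish, start with 100 ng dCas13b, 1 µg pooled guides and 50 to 100 ng mScarlet-G3BP1. Image after 24 to 48 hours and choose dim cells, because excess dCas13b swamps the signal and excess G3BP1 makes granules by itself. Take a baseline at 37°C, then heat to 43 to 44°C for 30 to 60 minutes, collecting a short stack every minute or two at low power. Use autofocus and measure the medium's temperature, as an oil objective draws heat away. Try 0.5 mM sodium arsenite for 45 minutes first as a positive control.

The key control is the non-targeting guide under identical heat shock, because dCas13b itself can collect in granules. Compare granule-to-cytoplasm intensity at matched expression in about 30 cells per condition, over three experiments. Real signal should beat that control, recur with separate guide sets and agree with FISH. Do FISH on untransfected cells too, to check that labelling isn't moving the RNA.

If contrast stays poor or you need single molecules, switch to an ACTB reporter with 24 MS2 loops and MCP-Halo. If fixed time points would do, FISH alone is easiest.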